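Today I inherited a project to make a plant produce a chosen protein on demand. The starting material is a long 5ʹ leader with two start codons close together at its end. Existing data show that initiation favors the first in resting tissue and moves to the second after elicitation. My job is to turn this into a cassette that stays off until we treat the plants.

The payload belongs at the second start, with the first shifted out of frame as a decoy. But what keeps it off? Any ribosome that misses the decoy can still translate the payload, so a frameshift alone will probably leak.

I need two more changes together, because either alone may leave background. I will give the decoy a strong, adenine-rich Kozak context with a purine at −3, and add about 15 nucleotides between the starts. My instinct is to protect the native context, yet elicited ribosomes can bypass even a strengthened start. The native downstream coding region may be dispensable too.

I will keep the whole leader, since short pieces may not switch. The final gap must not be divisible by three, create another start, or stop the decoy frame before the payload.

This recipe rests on one leader with an unknown mechanism. I will therefore test it beside frameshift-only, context-only and spacer-only versions under mock and elicitor treatment, with in-frame positive controls. I want a clean resting immunoblot and protein induction without extra mRNA.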